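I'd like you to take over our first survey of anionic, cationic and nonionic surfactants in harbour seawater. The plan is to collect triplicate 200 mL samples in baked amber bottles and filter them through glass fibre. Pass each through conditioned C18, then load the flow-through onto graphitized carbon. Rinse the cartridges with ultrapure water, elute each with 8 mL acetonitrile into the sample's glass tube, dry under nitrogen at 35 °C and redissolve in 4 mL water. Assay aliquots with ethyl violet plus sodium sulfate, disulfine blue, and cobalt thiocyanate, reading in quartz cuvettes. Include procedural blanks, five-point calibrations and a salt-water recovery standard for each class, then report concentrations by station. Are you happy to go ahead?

Tracing a sample through the method, I find some reassuring steps. The water rinse should remove most of the salt that would interfere with the dyes, baked bottles and blanks address detergent contamination, and drying at 35 °C should spare most surfactants. Quartz cuvettes raise no special concern.

The surfaces are less innocent. Cationic surfactants stick to glass, glass fibre and residual silanols on C18, and plain acetonitrile may not release them from the cartridge. Graphitized carbon has positively charged sites that can similarly hold sulfonates. Drying the eluate onto glass and adding only water offers another opportunity for loss. Recovery standards should expose these problems, provided they travel through the whole procedure.

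What they could miss is the effect of the analytes on one another. Both eluates enter one tube, and 200 mL becomes 4 mL, so all three classes end up together, concentrated fiftyfold in desalted water. Anionic and cationic surfactants form tight ion pairs under those conditions and may precipitate or coat the tube. Ethyl violet and disulfine blue both work by pairing with the surfactant, so each must compete with the oppositely charged class. Anionics probably dominate in a harbour, meaning cationics could appear absent while anionics read somewhat low. Cationics can also respond to cobalt thiocyanate, distorting the nonionic result. A separate standard for each class could recover well despite this masking, and blanks would reveal nothing.

I would not start the survey as written, and would make two changes. First, take up the dried extract in methanol and separate the classes by ion exchange before assaying them. Second, validate the whole method on harbour water spiked in the bottle with all three classes together at realistic, unequal ratios, reporting only classes that recover acceptably. I am confident that mutual masking is a real risk, though its size will depend on each station's mixture.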